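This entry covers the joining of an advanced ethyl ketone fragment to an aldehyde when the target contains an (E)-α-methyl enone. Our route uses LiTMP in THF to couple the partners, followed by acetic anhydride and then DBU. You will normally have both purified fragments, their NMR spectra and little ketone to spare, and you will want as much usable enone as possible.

1. Enolize at −78 °C for 30 minutes, then at −50 °C internally for 20 minutes. Exceeding −30 °C can leave about a quarter of the eventual enone as Z.
2. Recool to −78 °C before adding aldehyde. Avoid any earlier overshoot, because neither recooling nor extra DBU reliably repairs it.
3. Integrate the crude β-vinyl NMR signals after elimination, because that step need not converge on E.
4. For unfamiliar ketones, compare enolization temperatures on a small scale through to the enone, since the evidence covers few substrates.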